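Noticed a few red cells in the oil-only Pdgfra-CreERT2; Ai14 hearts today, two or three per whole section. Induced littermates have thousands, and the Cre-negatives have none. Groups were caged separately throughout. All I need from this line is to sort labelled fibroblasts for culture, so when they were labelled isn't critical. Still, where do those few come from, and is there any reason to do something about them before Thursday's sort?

Those are almost certainly cells that recombined without tamoxifen, and you don't need to do anything about them before Thursday. A little CreERT2 reaches the nucleus without ligand, and Ai14 recombines so readily that it records those rare events permanently. Your blank Cre-negatives show that the signal depends on Cre, and separate caging makes tamoxifen carryover unlikely.

The leak still requires Pdgfra-driven Cre expression, so those cells should belong to the same population you're collecting. Two or three against thousands would only matter if you needed to know when they were labelled.

Sort as planned, gating on live, single, tdTomato-bright cells with a Cre-negative heart as your negative control. Ai14 is very bright, so check that the positives are on scale, and use DAPI or a far-red viability dye, since propidium iodide overlaps with tdTomato.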